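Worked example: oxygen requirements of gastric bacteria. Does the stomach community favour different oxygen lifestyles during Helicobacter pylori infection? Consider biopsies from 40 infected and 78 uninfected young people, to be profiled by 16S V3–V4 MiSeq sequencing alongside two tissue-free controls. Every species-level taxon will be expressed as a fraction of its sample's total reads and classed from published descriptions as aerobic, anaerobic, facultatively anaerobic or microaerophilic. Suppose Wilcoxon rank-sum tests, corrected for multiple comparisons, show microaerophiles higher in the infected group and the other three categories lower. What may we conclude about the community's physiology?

I imagine announcing that infection shifts the stomach community towards microaerophily, then learning that I was wrong despite clean blanks and corrected tests. Where would the error have entered?

Working backwards, I reach the division by total reads. H. pylori is itself a microaerophile, defines the infected group, and often supplies half or more of its reads. Suppose the other residents are 20% aerobes, 30% anaerobes, 45% facultative anaerobes and 5% microaerophiles. If I add H. pylori until it makes up 60%, without changing any other cell, those figures become 8%, 12%, 18% and 62%. I have reproduced the entire result. Neither blanks nor multiple-testing correction can see this, and ordinary H. pylori abundance makes it very likely.

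I also consider reagent DNA, which would occupy a larger share of sparse, uninfected biopsies. It could inflate their aerobes, but clean controls would make it a weaker explanation for all three categories falling together.

I would conclude only that infected biopsies contain a larger proportion of microaerophile reads, most likely from H. pylori itself. To ask about the remaining community, I would remove Helicobacter reads, renormalise, check that enough reads remain and repeat the comparisons. I expect the differences to shrink greatly or disappear. Claiming that other groups actually declined would require absolute loads from qPCR or spike-ins. Any surviving shift would suggest altered membership by oxygen preference, although assigned labels would still not measure physiology in the stomach.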